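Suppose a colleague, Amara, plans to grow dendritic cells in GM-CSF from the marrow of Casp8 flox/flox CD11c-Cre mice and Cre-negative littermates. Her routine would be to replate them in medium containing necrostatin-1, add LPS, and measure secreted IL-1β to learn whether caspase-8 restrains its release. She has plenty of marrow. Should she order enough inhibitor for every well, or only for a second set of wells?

A quick run with inhibitor in every well could wrongly suggest that caspase-8 has no effect on IL-1β. In caspase-8-deficient mouse macrophages, necrostatin-1 suppresses ATP-independent IL-1β secretion, and flox/flox marrow with a myeloid Cre can yield those cells in 100 ng/mL M-CSF without rescue. Results differ between labs even for macrophages. For Amara's dendritic cells and Cre driver, masking is a risk, and growth without rescue needs testing.

She should first grow marrow from about three mice per genotype without inhibitor. In the finished cells, she should count viable yield, blot for caspase-8, check the residual floxed allele by PCR, and measure LDH before and after LPS. Healthy dishes alone prove little, since cells that escape deletion can take over when gene loss harms survival.

Persistent caspase-8 would mean she cannot treat the cells as knockouts. Poor yield or high death would justify trying a Ripk3- or Mlkl-deficient background with matched controls, remembering that Ripk3 loss can itself alter cytokines. If the pilot is sound, she should use 30 µM necrostatin-1 only in the second set of wells.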